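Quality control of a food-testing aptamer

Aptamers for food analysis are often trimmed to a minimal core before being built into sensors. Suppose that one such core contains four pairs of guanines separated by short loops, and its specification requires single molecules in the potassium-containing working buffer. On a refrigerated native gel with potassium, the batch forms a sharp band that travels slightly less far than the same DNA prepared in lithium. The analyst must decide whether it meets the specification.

The natural first move is to reject the batch as dimerised, on the assumption that folding always speeds a strand up. Yet the path of the loops can make a two-tetrad monomer slower than its unfolded chain. Acceptable material and multimers may thus occupy the same position.

Base the decision on solution measurements after roughly two weeks of cold storage. At working concentration, compare heating and cooling profiles at 295 nm and 0.2°C per minute, treating hysteresis as a sign of association. Matching profiles need support from NMR. Look for eight imino signals, several higher than 12.0 ppm, that are lost as soon as the sample enters D2O. Multimers lie chiefly below 11.7 ppm and remain partly protected overnight. Cut DNA tenfold in one aliquot and potassium tenfold in another, which should favour the monomer signals. Association seen only at NMR concentrations does not fail a dilute product.

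These criteria derive from short thymidine loops without flanking bases and do not cover three-tetrad monomers. Verify the aptamer's fold by two-dimensional NMR before adopting them routinely.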